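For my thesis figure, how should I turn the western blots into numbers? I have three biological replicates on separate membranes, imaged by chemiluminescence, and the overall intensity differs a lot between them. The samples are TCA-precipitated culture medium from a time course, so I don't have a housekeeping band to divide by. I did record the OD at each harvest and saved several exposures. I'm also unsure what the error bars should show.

Measure background-subtracted band intensities, normalize within each membrane, and then combine the three replicates. Differences in overall brightness between membranes are normal, and lacking a housekeeping band is fine for medium samples.

For each membrane, choose the longest exposure with no saturated pixels in the bands of interest, and use it for every lane. Open the raw image in Fiji or Image Lab, measure the integrated intensity in identical boxes, and subtract the background from a nearby area of each lane. Check that band ratios agree in a shorter exposure. If you can run one more blot, a twofold dilution series of your strongest sample will establish the linear range.

Next, correct for loading. Dividing by the volume of medium represented in each lane gives accumulation per mL, and dividing again by harvest OD gives accumulation per unit of biomass. I would plot the OD-corrected values if you are comparing strains or conditions, with the growth curve alongside. If you already loaded equal OD equivalents, don't correct twice.

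Then divide each value by the sum of the corrected values on its membrane, provided all three carry the same set of samples. This removes the brightness difference while leaving error bars at every time point. Setting a strong reference time point to 1 also works and is easier to read, but hides that point's variability. Avoid a faint early band as the reference, since its noise spreads to everything else.

Plot all three replicates as points with the mean and standard deviation, next to a representative blot. Extra exposures are not extra replicates, so n is 3. State the normalization in the legend, and mark invisible bands as not detected.

If one lane looks oddly weak, suspect a partly lost TCA pellet and check any Ponceau image you saved. In future runs, adding a fixed amount of BSA before precipitation gives you a recovery control on the stain.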